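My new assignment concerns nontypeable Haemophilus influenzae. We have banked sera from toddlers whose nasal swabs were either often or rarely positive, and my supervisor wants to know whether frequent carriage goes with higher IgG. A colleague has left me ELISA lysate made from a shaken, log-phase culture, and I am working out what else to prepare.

That lysate alone worries me. With pneumococcus, carriage antibodies tend to bind biofilm lysate better, and broth lysate can blur group differences. Haemophilus also forms biofilms, although I'll have to test whether the lesson transfers. I'll choose an isolate that gives strong adherent growth by crystal violet staining, grow it both ways, and lyse the harvests identically. Each serum and negative control goes on both coatings at equal protein. If carriers' signals rise on biofilm while controls stay low, broth was underreporting. A flat comparison on broth alone won't settle anything.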